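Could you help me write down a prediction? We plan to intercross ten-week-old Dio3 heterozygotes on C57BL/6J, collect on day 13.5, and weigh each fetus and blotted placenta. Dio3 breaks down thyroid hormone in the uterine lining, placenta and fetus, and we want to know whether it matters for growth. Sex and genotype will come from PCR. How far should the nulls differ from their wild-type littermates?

Consider where your reference animals grow. They occupy the same environment as the mutants, and the gene helps to regulate that environment. When a manipulation spills over onto its controls, their difference shows only the part that didn't spill. Something similar appears in tumour clusters where only some cells express added focal adhesion kinase. Their neighbours detach too, possibly under their influence, so using them as controls conceals an overall rise in detachment.

Your bystanders are wild-type fetuses with a heterozygous mother and mutant siblings. Expect little or no weight difference between genotypes at day 13.5, which could easily be misread as normal growth. In this line, the whole intercross litter tends to have lighter fetuses and heavier placentas than litters of wild-type parents. Altered hormone exposure is a possible explanation, but it is unproven.

To see that difference, set up wild-type × wild-type matings in the same weeks, using breeders of the same colony, age and parity. Keep their offspring as a fourth group beside your three intercross genotypes. Estimate null minus wild-type littermate, and then wild-type littermate minus the fourth group. Allow for sex and litter size, include litter as a random effect, and add the two contrasts to get the nulls' full departure from normal.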